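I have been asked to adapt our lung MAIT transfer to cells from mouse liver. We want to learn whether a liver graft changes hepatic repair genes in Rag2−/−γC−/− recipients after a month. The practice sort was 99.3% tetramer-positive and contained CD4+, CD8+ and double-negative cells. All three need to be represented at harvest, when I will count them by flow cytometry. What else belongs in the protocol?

I need to stop stray conventional T cells from expanding. Anti-CD4 plus anti-CD8 sounds ruinous for two of my subsets, but carrying a target need not mean lasting loss from an expanding population. With lung grafts, brief treatment removes contaminants and largely preserves eventual MAIT frequency and subset balance. I will give 0.1 mg of each intraperitoneally on days 2 and 5, then nothing further. Liver cells need their own validation, so first I will compare contamination, MAIT counts and subsets in treated and untreated hosts at two weeks or later.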